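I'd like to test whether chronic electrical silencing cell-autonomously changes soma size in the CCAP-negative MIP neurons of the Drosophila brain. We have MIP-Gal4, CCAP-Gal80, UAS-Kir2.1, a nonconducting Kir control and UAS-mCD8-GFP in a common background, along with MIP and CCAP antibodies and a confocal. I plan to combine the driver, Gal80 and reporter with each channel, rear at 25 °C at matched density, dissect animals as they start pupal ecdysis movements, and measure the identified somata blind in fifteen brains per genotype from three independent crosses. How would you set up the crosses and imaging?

The nonconducting channel is a good comparator because it matches Gal4 load and membrane protein expression, and your common background and controlled density cover most differences in body size. The obvious worry is that silencing will abolish the movements you stage by. CCAP-Gal80 should spare the CCAP neurons that drive pupal ecdysis, so I think outright failure is unlikely, and GFP in CCAP-stained cells would reveal incomplete suppression.

A subtler risk is that the remaining MIP neurons influence when those movements begin. Silenced animals could then be older at dissection, at a time when neurons are remodelling, and age would pass for an effect on size. I can't predict such a delay, but it costs little to detect.

Silencing could also change how the cells look. Retained peptide may brighten MIP staining and enlarge the apparent soma, so that antibody is suitable for identification but poor for outlining. Any GFP tag on the channels could alter brightness too, although tracing the peak of the membrane signal is largely insensitive to this. Because the whole population is silenced, a size difference would be consistent with cell autonomy without excluding a circuit effect.

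I would cross virgins carrying MIP-Gal4, CCAP-Gal80 and UAS-mCD8-GFP to males of each channel line, running your three crosses in parallel and using balancers you can score in pupae. Stain both genotypes together, collect unsaturated stacks at about 0.5 µm steps with fixed settings, and trace the largest membrane outline of the same MIP-positive, CCAP-negative cells blind. Average each cell type within a brain and treat cross as a block. My one addition is to collect white prepupae and record the time to movement onset, normally about twelve hours. If the genotypes differ by more than roughly an hour, include controls dissected at the silenced animals' age.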